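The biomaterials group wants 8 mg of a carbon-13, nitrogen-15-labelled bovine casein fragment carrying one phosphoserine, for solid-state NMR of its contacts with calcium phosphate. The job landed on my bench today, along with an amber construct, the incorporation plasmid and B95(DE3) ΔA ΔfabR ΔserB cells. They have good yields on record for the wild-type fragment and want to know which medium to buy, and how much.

Normally I would save isotope by growing dense biomass, switching it into minimal medium and expressing cool. These cells lack release factor 1, however, so missed phosphoserine insertions become full-length chains containing residues such as glutamine. Up to 90% of an impressive harvest could be the wrong protein.

I will therefore budget for complete labelled medium as the entire culture. A non-inducing overnight starter goes in at 1:100, with 100 mL per 500 mL baffled flask, shaking at 37°C and 200 rpm. Induction is with 1 mM IPTG at OD600 0.6–0.8, and expression stays warm.

There is little evidence on how well this carries between sites, so I will first try 25, 30 and 37°C in the unlabelled equivalent. On Phos-tag, alongside the wild-type fragment, the shifted band's share of both bands gives the phosphorylated fraction. That decides the temperature, with yield coming second.

The litres to order equal 8 mg divided by (purified mg per litre × phosphorylated fraction × recovery from further separation). I will recheck the final material by Phos-tag and intact mass.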